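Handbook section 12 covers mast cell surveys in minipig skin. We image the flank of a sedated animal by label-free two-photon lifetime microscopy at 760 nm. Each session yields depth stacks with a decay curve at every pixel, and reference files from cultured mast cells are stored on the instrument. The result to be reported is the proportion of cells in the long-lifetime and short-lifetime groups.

These proportions come only from cells bright enough to detect and fit.

1. Measure both groups at matched depths in the animal. Long-lifetime cells are brighter in unsensitized cultures but almost threefold dimmer in living human dermis, and pigs need their own calibration.
2. Hold power at a safe level and multiply pilot exposure by required counts over the weaker group's binned counts, because that group fails first.
3. Set the detection threshold to admit that group, or it will be underreported.
4. Repeat several fields with longer exposure and a lower threshold, because an increased long-lifetime proportion reveals missed cells.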